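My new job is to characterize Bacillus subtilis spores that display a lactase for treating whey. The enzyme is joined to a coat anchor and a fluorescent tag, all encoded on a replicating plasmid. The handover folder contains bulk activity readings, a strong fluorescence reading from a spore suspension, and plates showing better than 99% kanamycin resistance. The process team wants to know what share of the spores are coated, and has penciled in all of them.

Nothing in this folder gives me that share. Bulk fluorescence could come from a bright subset, and the plates show only that viable spores carry the marker. The mother cell must still make the fusion, which must mature, assemble and stay attached. With a plasmid, many spores can be dark despite almost complete retention.

Since the proportion matters, I will build a single-copy version at amyE with the same promoter and ribosome binding site. For both strains, I will mark a few hundred spores in brightfield and then score them against untagged spores. With n scored, I will report p = fluorescent spores / n and its standard error, sqrt(p(1 − p)/n), across independent preparations. I will also check retention in the same plasmid batches, since marker loss cannot explain darkness beyond the sensitive fraction.

Integration should give dimmer but more even labeling, possibly above 90%. That guidance comes from exosporium proteins in one species, so I must measure it for this coat anchor. Lactase activity will still need its own assay.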